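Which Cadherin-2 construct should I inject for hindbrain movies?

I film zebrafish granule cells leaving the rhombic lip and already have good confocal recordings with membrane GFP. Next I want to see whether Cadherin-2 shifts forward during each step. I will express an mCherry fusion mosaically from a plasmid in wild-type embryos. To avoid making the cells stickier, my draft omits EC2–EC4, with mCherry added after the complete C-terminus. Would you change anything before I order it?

Best answer: Delete the cytoplasmic tail too, and put mCherry in its place. Keep the signal peptide, prodomain, EC1, EC5, transmembrane segment and the few charged residues just after it.

Your draft resembles a dominant negative. A non-adhesive cadherin with a tail can strand healthy-looking cells at the rhombic lip, probably by competing for catenins. The doubly deleted protein still associates and colocalizes with full-length cadherin, and bright neurons keep migrating.

The risk for your exact deletion is inferred, and the evidence is limited, so compare your brightest cells' departure and speed with unlabeled neighbors.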